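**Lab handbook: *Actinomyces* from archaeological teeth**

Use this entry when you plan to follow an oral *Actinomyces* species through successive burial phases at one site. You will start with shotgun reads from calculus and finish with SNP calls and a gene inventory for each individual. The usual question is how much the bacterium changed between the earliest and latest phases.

Coverage and damage cannot identify a species. In Tannerella, relatives such as *Candidatus* T. abscondita map to the *T. forsythia* reference. How widely other oral genera share this problem remains an open question, so test yours.

1. Assemble, and cluster with references across the genus at 95% average nucleotide identity. Consider 93–95%, which several oral genera need to avoid splitting one species.
2. Build a phylogeny. Trust clusters that follow clades, because those following completeness or contamination may be artefacts.
3. Map every sample to the target alone, then competitively with its relatives, because assembly can overlook a second species.
4. If many reads relocate and non-damage mismatches decrease, map against all species clusters, including oral metagenome-assembled genomes, and flag mixtures. Recheck mismatches, since the benefit of this step is unproven.
5. Check absent genes against short reads and GC content, because assembly misses repeats and AT-rich fragments get lost. Hits may belong to a co-occurring species.

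Retain one reference where nearly all reads stay and match closely. Otherwise, make separate species alignments before comparing phases.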